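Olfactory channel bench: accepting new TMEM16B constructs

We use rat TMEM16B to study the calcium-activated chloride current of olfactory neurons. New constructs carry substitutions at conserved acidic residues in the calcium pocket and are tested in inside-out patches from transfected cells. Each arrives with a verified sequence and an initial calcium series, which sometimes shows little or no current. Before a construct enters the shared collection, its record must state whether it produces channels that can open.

Base this decision on the activator that the substitutions affect least. High calcium alone can reject a working construct, because its binding pocket has been altered.

1. Shortlist chemically different ions, including weak activators, since wildtype potency does not predict mutant potency. In mouse TMEM16A, cadmium is some three orders of magnitude weaker than calcium on wildtype, yet opens single mutants that ignore 10 mM calcium or strontium. No introduced cysteine is necessary. Strontium is a poor fallback because it binds much as calcium does.

2. Make the cadmium solution from 10 mM CdCl₂, 140 mM NaCl and 10 mM HEPES at pH 7.2. Exclude chelators such as EGTA, which lower the free concentration. Collect the runoff as toxic waste.

3. Screen the candidates on wildtype TMEM16B and the least responsive constructs at +60 mV. This step is essential, because the evidence for cadmium comes from TMEM16A and it blocks some channels. Cover 10 µM to 10 mM, as a screen confined to micromolar doses could miss it entirely.

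4. Describe each curve by I = Imax/[1 + (EC50/c)^h], in which c is the ion concentration and h is the Hill coefficient. Enter the EC50 as a lower bound when saturation is not reached. Adopt the ion that opens the impaired constructs with the smallest shift from wildtype, because it is least likely to miss working channels.

5. During routine testing, deliver that ion after all the calcium solutions, so that lingering effects cannot distort the calcium curve.

6. Require recovery on washing and a negative result in untransfected membranes, to guard against leak and endogenous currents.

7. Log a construct that answers only to the control ion as "opens at the membrane, calcium activation impaired." Make no claim of full activation or an intact pocket, since the response establishes neither.

8. Log one that answers to nothing as "undetermined," and repeat on fresh patches, because rundown can hide activity.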